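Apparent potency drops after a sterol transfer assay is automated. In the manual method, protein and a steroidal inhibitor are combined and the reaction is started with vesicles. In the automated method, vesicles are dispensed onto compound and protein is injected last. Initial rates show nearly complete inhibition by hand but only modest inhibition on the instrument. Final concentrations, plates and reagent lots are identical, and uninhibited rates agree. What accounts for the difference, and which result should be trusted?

Order of addition is the likeliest explanation. By hand, the protein meets the inhibitor at a high free concentration and starts out saturated. With Aster domains, this can give a dose-dependent lag followed by rapid transfer, probably as the steroid moves into the membranes, so the initial rate overstates sustained inhibition. On the instrument, the steroid can partition into vesicles first, so transfer starts promptly and is only partly inhibited. Other proteins may differ, so check whether your manual traces start flat and then accelerate. Slow binding could add to this, since automation also removes the preincubation. Less likely, the compound is poorly mixed or dries in the well.

Next, run the automated order by hand. If inhibition stays strong, fix the instrument's mixing or compound waiting time. If it weakens, preincubate the compound with either protein or vesicles for 0, 5, 15 and 30 minutes and record full progress curves, reporting any lag and the steepest slope separately. Inhibition that grows with protein preincubation indicates slow binding. Potency that falls as total lipid increases, relative to matched vehicle controls, indicates partitioning or competition from membrane sterol.

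Neither result is an intrinsic potency. The automated value is the better guide to sustained activity with membranes present, provided binding is fast. If binding is slow, automated initial rates underestimate potency instead.

For routine work, keep the automated order, giving the compound two minutes with the vesicles. If binding is slow, equilibrate protein, compound and acceptor vesicles together, then inject donors, lengthening the incubation until the IC50 stops changing. Report the lipid concentration and addition order, and use a vesicle-free binding assay if you need affinity.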